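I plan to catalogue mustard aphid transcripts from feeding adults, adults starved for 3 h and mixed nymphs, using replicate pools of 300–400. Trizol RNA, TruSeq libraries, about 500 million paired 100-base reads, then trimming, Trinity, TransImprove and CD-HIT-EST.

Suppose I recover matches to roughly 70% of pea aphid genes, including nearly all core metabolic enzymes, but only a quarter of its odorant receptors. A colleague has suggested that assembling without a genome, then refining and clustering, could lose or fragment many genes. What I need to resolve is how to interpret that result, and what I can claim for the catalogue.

I can claim a broad catalogue of genes expressed in these stages and conditions, with incomplete coverage of odorant receptors. Widespread loss during assembly or clustering is unlikely, given 500 million reads, nearly all core enzymes and matches to 70% of another species' genes, some of which will be silent here or lineage-specific.

The receptor shortfall is expected. These genes are weakly expressed, mainly in antennae, so whole-body RNA supplies few reads to assemble. They also evolve quickly, and many pea aphid copies are recent duplicates. I'll list the missing ones as undetected. Claiming a smaller repertoire would require genome sequence, ideally supported by antennal RNA.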